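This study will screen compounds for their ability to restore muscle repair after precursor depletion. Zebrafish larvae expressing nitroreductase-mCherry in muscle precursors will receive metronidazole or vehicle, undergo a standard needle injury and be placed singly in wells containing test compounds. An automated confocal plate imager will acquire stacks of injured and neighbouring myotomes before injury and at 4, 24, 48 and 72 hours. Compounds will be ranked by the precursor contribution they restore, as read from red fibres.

The primary outcome will be the number of fibres per larva that gain persistent mCherry during the repair window. Vehicle larvae will define that window, which is expected to begin at one to two days.

Total red fibre counts will not be used for ranking. After ablation, wounded fibres can become temporarily fluorescent, probably by absorbing mCherry from dead precursors, so a compound could appear to rescue repair without any fusion. Neither vehicle wells nor uninjured myotomes reproduce this signal, and background subtraction will therefore leave it in place.

Stacks will be acquired at fixed settings and registered so that individual fibres can be followed. Fibres will be excluded if they were red before injury, or if they show early, fading label restricted to wounds in ablated larvae. Both tallies will be reported, with the second termed probable uptake. The size of this bias is unknown, but a few fibres could create a false hit when true repair is scarce.

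Ambiguous hits will be reimaged every ten minutes to look for mononucleate cells merging with fibres.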